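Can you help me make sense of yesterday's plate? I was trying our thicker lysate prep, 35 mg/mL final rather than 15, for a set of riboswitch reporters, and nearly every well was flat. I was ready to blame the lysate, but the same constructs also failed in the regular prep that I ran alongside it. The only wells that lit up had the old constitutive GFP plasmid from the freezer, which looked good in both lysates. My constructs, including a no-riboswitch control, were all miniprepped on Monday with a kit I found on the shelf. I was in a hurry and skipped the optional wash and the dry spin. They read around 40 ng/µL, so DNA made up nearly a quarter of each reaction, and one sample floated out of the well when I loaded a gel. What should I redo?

Redo the DNA cleanup, because your minipreps almost certainly contain ethanol. Skipping the dry spin leaves wash buffer behind, which explains the floating sample and inhibits expression when DNA is a quarter of the reaction. The old plasmid shows that both lysates work.

- Run the preps through a PCR cleanup column, wash twice, spin dry for two minutes and elute in a small volume of warm nuclease-free water. Ethanol precipitation with thorough drying also works.
- Aim for at least 150 ng/µL so that DNA is a tenth of the reaction or less. If there is too little, prep again with every wash, checking that the shelf kit's wash buffer had its ethanol added.
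- If cleaned DNA still fails, suspect RNase A carryover, which the skipped wash makes likelier. Use phenol-chloroform extraction followed by precipitation, or add murine RNase inhibitor.

Before repeating the plate, test the old GFP plasmid alone, with a Monday prep mixed in, and with a cleaned prep mixed in. Suppression by the Monday prep confirms an inhibitor, and recovery shows the cleanup worked. Include the cleaned no-riboswitch control on its own too. If that stays dark but doesn't suppress GFP, check its sequence and whether its promoter needs T7 polymerase that your lysate lacks.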